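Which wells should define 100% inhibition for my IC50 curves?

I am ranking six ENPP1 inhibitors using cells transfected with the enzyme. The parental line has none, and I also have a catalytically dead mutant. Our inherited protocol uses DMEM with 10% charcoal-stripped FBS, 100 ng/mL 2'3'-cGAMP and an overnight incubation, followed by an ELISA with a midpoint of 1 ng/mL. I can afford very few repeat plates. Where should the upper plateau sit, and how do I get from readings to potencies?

Use the dead-mutant wells, and expect them to finish near the 100 ng/mL you added.

You might expect a much lower value, because normal FBS contains soluble ENPP1 and stripping is aimed at small molecules such as steroids. However, stripped serum can be missing this activity. Your transfected enzyme should then be the main cause of loss, with little serum background. If you dilute the controls as though they were depleted, they will exceed the ELISA's range, distorting the plateau and every IC50 fitted to it.

1. Rinse away the normal growth medium and switch to your assay medium. Set up active-enzyme, dead-mutant and cell-free wells.
2. Give each inhibitor series or vehicle a 30-minute head start.
3. Add the cGAMP, save a time-zero aliquot, and harvest about 20 hours later.
4. Dilute by expected concentration over assay midpoint. That means 1:100 for time-zero, mutant, cell-free and fully inhibited wells. Read vehicle and intermediate doses at 1:100 and at lower dilutions, such as 1:10 and 1:2.
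5. Compute recovery, R, as final over time-zero concentration. Cell-dependent loss is L = 1 − R(cells)/R(cell-free).
6. Compute percent protection as 100 × [L(vehicle) − L(compound)]/[L(vehicle) − L(mutant)], and fit it against log dose. The halfway point is an apparent IC50 for this cell density and incubation time.

Test a cell-free overnight sample before committing your compounds. The stability is a reported observation for one supplier's product, and other stripping processes may behave differently. If that sample falls well below time zero, try another lot. If it holds but the mutant wells lose cGAMP, look for carryover of normal serum and check whether a known ENPP1 inhibitor prevents the loss.

Do not put a protective inhibitor in all the medium, since it would block the very enzyme you are studying.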